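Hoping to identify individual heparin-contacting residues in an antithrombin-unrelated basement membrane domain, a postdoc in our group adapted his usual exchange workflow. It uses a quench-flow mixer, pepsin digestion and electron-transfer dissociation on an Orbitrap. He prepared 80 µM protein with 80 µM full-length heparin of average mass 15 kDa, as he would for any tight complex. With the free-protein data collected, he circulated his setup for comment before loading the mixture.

The equimolar mixture is the weak point. Full-length heparin carries many overlapping sites and can draw proteins together, so 1:1 may already suppress exchange across the domain and spoil the digest. Finer fragmentation cannot recover absent peptides or tell indirect protection from contact.

He should titrate from about five domains per chain. Dividing 80 µM by five gives 16 µM heparin, which at 15 kDa is 0.24 mg/mL. A 2:1 mixture at 0.60 mg/mL and a fresh ligand-free sample belong in the same session.

Once he has shown binding in the exchange buffer, he should compare deuterated peptides from all three, including pulses under 30 seconds, where scarce heparin is likeliest to leave a mark. He should lower the dose if protection is general or coverage drops, and raise it gently if nothing moves. Fragmentation is best reserved for the lowest dose with clean, repeatable, local protection, and the resulting residues still need mutational tests.

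Because laboratories report differing outcomes, he should use that comparison to verify that 5:1 suits this domain.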